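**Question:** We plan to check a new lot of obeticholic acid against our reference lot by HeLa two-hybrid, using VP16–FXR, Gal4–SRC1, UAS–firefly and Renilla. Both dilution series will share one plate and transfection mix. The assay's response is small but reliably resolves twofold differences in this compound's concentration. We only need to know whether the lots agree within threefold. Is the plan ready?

**Best answer:** Most people would worry about uneven transfection, but your shared mix and Renilla reporter cover that.

A subtler issue is that you are measuring binding in an incomplete assembly, which tends to understate it. Antibodies can likewise look weaker against coated beads than against live malaria parasites, possibly because the natural surface supports them better.

Your mix lacks FXR's partner RXR, which can be needed even when Gal4 binds the DNA, probably because HeLa cells make too little. Its omission can conceal PGC-1α recruitment altogether and make weaker bile acids seem unable to recruit SRC1.

That misleads someone asking which ligands or coactivators work. You are comparing one compound with itself. Your signal may well be reduced, but it is reduced for both lots alike, and what remains already resolves a smaller difference than you care about. Run it as planned and compare the two curves.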